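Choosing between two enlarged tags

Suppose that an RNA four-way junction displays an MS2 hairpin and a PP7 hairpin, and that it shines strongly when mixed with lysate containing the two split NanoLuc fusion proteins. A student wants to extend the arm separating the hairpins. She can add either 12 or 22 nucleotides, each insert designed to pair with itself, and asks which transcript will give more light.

The longer insert should win. Helices twist about 33 degrees per base pair, and these inserts supply both strands, so rotation equals added nucleotides ÷ 2 × 33 degrees. Twelve nucleotides, easily mistaken for a complete turn, give only 198 degrees. Such misalignment can silence the reporter, however flexible its linkers seem. Twenty-two give 363 degrees, restoring alignment at some cost in brightness from the distance. Because support comes from one scaffold family, she should confirm the pairing by folding and measure intermediate lengths, looking for a minimum followed by recovery.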